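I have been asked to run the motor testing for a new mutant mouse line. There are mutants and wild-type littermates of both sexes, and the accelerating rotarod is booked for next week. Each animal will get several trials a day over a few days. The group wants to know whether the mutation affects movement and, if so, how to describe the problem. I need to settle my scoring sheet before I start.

Ordinarily I would write down one latency per trial, but that blends keeping pace with hanging on once the rod starts carrying the mouse around. If I stop at the first passive rotation, I could erase a real difference in holding on. If I time only falls, I could mistake that difference for clumsiness.

So my sheet needs three columns: time of first full passive rotation, number of rotations, and time of fall. The clock keeps running until the mouse drops or reaches 300 seconds. I will flag capped trials and those without rotations.

Walking time ends at the first rotation, or at the trial's end if there is none. Remaining time is the total minus that. I will compare all three times and the counts by genotype and sex, with trials as repeated measures.

Then I can see where the groups separate. Shorter walking would fit poor coordination. Similar walking with fewer rotations and earlier falls would point toward grip or motivation, so I should also collect weights and book the grip meter.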